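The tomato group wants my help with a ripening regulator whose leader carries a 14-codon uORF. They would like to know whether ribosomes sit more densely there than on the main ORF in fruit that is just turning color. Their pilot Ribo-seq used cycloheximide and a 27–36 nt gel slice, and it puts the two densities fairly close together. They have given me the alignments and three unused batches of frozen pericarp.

Above all, I need to remake the libraries with a slice of about 20–38 nt. The pilot missed ribosomes whose A-site was empty, since they protect only around 21–25 nt, and the drug does not remove that class. Every position in a 14-codon ORF lies near a start or stop, where those footprints may be overrepresented. Even a modest undercount could decide a close comparison.

I cannot assume tomato behaves this way. The pattern comes from Arabidopsis and maize, largely through one lab, and other labs do not consistently see it. I will define our size classes from read ends at stop codons, check that the short class is periodic, and compare separately normalized profiles along coding regions.

Next I will measure the fraction of footprints that are long in each ORF. Leaving disomes aside, the corrected ratio equals the long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF). If the fractions match, the pilot's answer stands. Otherwise, I will give the group the corrected value from each batch.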